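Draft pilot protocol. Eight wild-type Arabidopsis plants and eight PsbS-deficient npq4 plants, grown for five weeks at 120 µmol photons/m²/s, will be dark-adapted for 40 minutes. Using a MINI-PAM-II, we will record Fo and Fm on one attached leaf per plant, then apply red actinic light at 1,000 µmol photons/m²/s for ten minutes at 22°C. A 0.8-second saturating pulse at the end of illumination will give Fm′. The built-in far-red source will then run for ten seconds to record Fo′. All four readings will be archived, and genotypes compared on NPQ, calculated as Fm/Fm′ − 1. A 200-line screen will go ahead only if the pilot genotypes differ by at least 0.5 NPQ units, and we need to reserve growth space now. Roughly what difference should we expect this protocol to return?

Wild-type Arabidopsis grown in this light typically reaches an NPQ of about 1.8 to 2.5 after ten minutes at 1,000 µmol photons/m²/s. Plants without PsbS lack the rapid component but still develop slower quenching, typically about 0.6 to 1.0. Would anything in your sequence close that gap?

Forty minutes of darkness should relax quenching in these unstressed plants and give a sound Fm in both genotypes. Once the actinic light comes on, chloroplasts could move to the side walls, reducing absorption and mimicking quenching. That response is driven by blue light, however, and yours is red. The absorbed energy that npq4 cannot dissipate through PsbS could instead cause photoinhibition, which also counts as NPQ. Over a long exposure that could narrow the difference considerably, but ten minutes should add only a modest amount, already allowed for in the mutant range above.

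Next, the pulse has to close the reaction centers. A duration of 0.8 seconds is standard, and slight undersaturation would not erase a contrast this large. Some detected fluorescence comes from photosystem I, which compresses high NPQ values somewhat, but typical PAM values include that too. The far-red period lets quenching begin to relax and could bias Fo′, yet it comes after Fm′, and Fo′ doesn't enter your formula.

Finally, assuming a standard deviation of 0.3 between plants, eight per genotype gives a standard error on the difference of 0.15. That is small beside the distance between the expected result and your threshold.

Expect wild type to exceed npq4 by about 1.3 NPQ units, plausibly anywhere from 0.9 to 1.8. I am very confident that the protocol as written will clear 0.5, so reserve the growth space now.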